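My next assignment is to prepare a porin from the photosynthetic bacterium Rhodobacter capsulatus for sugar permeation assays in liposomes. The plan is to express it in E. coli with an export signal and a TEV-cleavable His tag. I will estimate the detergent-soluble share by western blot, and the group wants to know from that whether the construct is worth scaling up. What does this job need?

My instinct is to clear away the inner membrane with sarkosyl and extract what remains. But if the porin then stayed in the pellet, I would be tempted to call it misfolded, and I could be wrong.

Campylobacter jejuni MOMP is the warning here. Made in E. coli, that porin won't dissolve in LDAO, octyl-POE or SB3-14 after sarkosyl, yet untreated total membranes give it up much more readily. Whether a Rhodobacter porin behaves likewise is unproven, so I will use direct extraction as my starting point and check it.

I'll homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% Elugent, rotate overnight at 4 °C, and spin for an hour at 100,000 × g. I prefer Elugent to 1% SB3-14 because it is compatible with TEV.

Blotting equal shares of supernatant and pellet will show what came out. If I try sarkosyl too, it will be on a matched aliquot, with its wash on the same blot. I will base my scale-up recommendation on the untreated membranes.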